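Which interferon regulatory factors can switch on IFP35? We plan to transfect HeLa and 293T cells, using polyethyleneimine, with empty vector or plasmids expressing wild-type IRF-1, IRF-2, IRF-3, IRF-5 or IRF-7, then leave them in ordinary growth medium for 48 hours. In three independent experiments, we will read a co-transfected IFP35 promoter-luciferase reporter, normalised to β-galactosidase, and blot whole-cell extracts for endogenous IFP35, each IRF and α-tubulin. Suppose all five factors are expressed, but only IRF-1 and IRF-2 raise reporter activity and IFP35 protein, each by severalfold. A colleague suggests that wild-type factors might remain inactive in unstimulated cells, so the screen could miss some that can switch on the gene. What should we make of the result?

Your colleague's point turns on whether making more of each protein is enough to make it active, and these five differ in that respect. IRF-1 and IRF-2 enter the nucleus and bind DNA without an activating signal. IRF-3, IRF-5 and IRF-7 are autoinhibited and largely cytoplasmic until C-terminal phosphorylation lets them dimerise, through TBK1 or IKKε for IRF-3 and IRF-7, and IKKβ for IRF-5. Ordinary medium supplies no such signal, and a whole-cell blot shows only that the protein is present.

Could transfection itself provide enough stimulation? Plasmid DNA can trigger some sensing in HeLa, and overexpressed IRF-7 can have some basal activity. However, 293T cells have little functional cGAS–STING signalling, and you cannot count on sustained activation in either line. Latency could easily account for all three negatives, especially as your results divide exactly between factors that need activation and those that don't.

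I would conclude that overexpressed IRF-1 and IRF-2 can switch on IFP35, while IRF-3, IRF-5 and IRF-7 have not yet been adequately tested. Repeat with constitutively active versions, such as IRF-3 5D and corresponding IRF-5 and IRF-7 phosphomimetics, or supply the activating kinase with a kinase-only control. Confirm activity on a known responsive reporter, such as an IFN-β or IFN-α promoter. Because active forms can induce interferon, which itself induces IFP35, include receptor blockade or a JAK inhibitor, and check promoter binding before calling any effect direct.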